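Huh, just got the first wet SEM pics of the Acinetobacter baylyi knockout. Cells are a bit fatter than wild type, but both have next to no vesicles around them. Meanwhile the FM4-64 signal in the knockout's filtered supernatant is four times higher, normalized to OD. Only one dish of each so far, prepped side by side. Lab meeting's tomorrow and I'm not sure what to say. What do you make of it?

The two results can both be right. SEM shows what stays on the cells or film after washing, while the dye measures what was shed. The knockout may well release more vesicles that simply get rinsed away or are too weakly stained to see. Check how your dishes were stained, because positive Nanogold alone can outline cells clearly yet leave vesicles indistinct, hiding a strain difference. If it was gold only, counterstain the membranes with osmium, thiocarbohydrazide, osmium again, uranyl acetate and lead (modified NCMIR staining, which runs overnight) before trusting the low counts.

The main alternative is lysis, since FM4-64 also reports membrane fragments, and fatter cells hint at an envelope defect that could cause either. Altered shape also changes OD per cell, though a modest change is unlikely to explain fourfold.

Tomorrow I'd show both results and say: "The knockout has four times more membrane dye signal in its supernatant. In one dish per strain, it looks slightly wider, with few vesicles visible in either with this preparation. Next I'll test whether the signal is vesiculation or lysis." If you have time tonight, measure widths on about 50 cells each and label the plot preliminary.

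Then grow three independent cultures per strain, harvest at matched exponential phase, and repeat the assay with a medium blank and cell counts. Pellet the filtrates at around 150,000 g for two hours for negative-stain TEM, and blot the supernatants for a cytoplasmic protein such as RpoA. More vesicles without more cytoplasmic marker would make a good case. You can also settle that resuspended pellet on a poly-L-lysine dish to check whether your SEM staining detects vesicles at all.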